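Probe-based single-cell assays are meant to measure each gene's RNA by adding up counts from several probes. Yet one probe may supply nearly everything, possibly because of differences in binding or target accessibility. Genes with fewer working probes read low, and the totals conceal this until the probes are inspected separately.

An early microRNA counting panel has a starker gap. It can miss miR-124 even in induced neurons dominated by that molecule, making all the others look more prominent. The reason is unknown, but quantitative PCR reveals what the panel overlooks.

In both, a count reflects how well a target is recognised as well as how much is there.

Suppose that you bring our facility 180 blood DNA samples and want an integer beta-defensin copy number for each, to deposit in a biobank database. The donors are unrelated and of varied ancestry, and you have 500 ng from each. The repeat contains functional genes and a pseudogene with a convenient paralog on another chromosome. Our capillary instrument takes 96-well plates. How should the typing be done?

The tempting choice is a paralog ratio test with one primer pair in that pseudogene, which stakes every count on a single recognition event. A copy with a variant under a primer can vanish as miR-124 does, and its carrier would enter the database one copy short. Unlike a consistently weak probe, this affects only certain people, so no overall correction will repair it.

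Such a test counts amplifiable copies, and its wrong integers cluster as tightly as its right ones. We recommend multiplex ligation-dependent probe amplification, or about three ratio tests with non-overlapping primer sites and different reference loci, preferably in functional genes. Inspect the markers separately, looking for samples that read one lower at just one, and investigate these before averaging. If you can afford only one pair, deposit calls in the form "3 detected, 4 not excluded", marked as not independently confirmed.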